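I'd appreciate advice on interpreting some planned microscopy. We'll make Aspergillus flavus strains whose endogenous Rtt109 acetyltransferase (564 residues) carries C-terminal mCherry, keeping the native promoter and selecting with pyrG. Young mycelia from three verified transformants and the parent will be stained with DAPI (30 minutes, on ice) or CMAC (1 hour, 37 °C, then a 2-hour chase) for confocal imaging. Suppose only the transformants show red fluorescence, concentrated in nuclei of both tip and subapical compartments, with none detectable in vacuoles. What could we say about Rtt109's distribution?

A C-terminal fusion at the endogenous locus reports where the tagged protein accumulates when expressed from its own promoter, which avoids the mislocalisation that overexpression can cause. DAPI marks nuclear DNA, and CMAC marks the vacuolar lumen. Both emit blue light, so they belong in separate samples, as you plan, and are readily distinguished from mCherry. The parent, imaged at the same settings, shows how much red signal comes from autofluorescence or staining.

The main thing to weigh is whether the tag could create the pattern. mCherry has no nuclear targeting signal, and at about 27 kDa, any cleaved tag would spread through both cytoplasm and nucleus. The intact fusion is roughly 90 kDa, large enough that passive entry through nuclear pores is slow. Clear nuclear enrichment is therefore best explained by import or retention directed by Rtt109 or its partners. mCherry also tolerates acidity and proteolysis fairly well, so substantial delivery to vacuoles would normally leave visible red fluorescence there. Seeing the same red pattern after staining on ice and at 37 °C would also argue against either treatment having moved the protein.

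You could therefore say that Rtt109–mCherry is predominantly nuclear in young vegetative hyphae, in both tip and subapical compartments, with no detectable vacuolar accumulation. Agreement among three verified transformants makes a peculiarity of one isolate unlikely, and the location fits Rtt109's role as a histone acetyltransferase. The statement applies to the stage and conditions you imaged, and allows for a small cytoplasmic pool below detection.

For the figure, show separate and merged channels for both hyphal regions alongside the parent, with intensity profiles crossing a nucleus and a vacuole.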